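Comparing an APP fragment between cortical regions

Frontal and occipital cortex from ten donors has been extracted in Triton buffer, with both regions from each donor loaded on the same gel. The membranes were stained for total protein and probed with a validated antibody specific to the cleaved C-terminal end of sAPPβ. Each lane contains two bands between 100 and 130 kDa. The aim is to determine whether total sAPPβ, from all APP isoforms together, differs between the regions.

Most people would begin by adding the two bands and dividing by the loading signal, and here that is correct.

Summing causes trouble when cortex is probed with an antibody to the Kunitz protease inhibitor (KPI) domain. Such an antibody can detect an additional band near 100 kDa, possibly immature APP or APLP2, that cleavage-specific antibodies do not recognise. It also binds full-length APP in detergent extracts. In that setting, only the upper band is measured, and it is reported as pooled APP-KPI.

These membranes, however, were probed for an end that exists only after β-secretase has cut. Full-length APP is present in the Triton extract but does not display that epitope, and the unidentified KPI-reactive band is not detected. The upper band represents sAPPβ from APP751 and APP770, and the lower represents sAPPβ from APP695. Both belong in the total, so discarding the lower one would remove real product.

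The analysis follows ordinary practice.

1. Confirm with a dilution series that both bands and the protein stain lie within the linear range, and use images without saturated pixels.
2. Place a box around the whole doublet, keeping its dimensions the same in every lane.
3. Subtract local background measured in an area free of bands.
4. Divide the corrected intensity by the total protein signal of that lane.
5. For each donor, divide the frontal value by the occipital value. Because the pair shares a membrane, this ratio largely cancels differences between blots.
6. Take the logarithms of the ten ratios and test their mean against zero with a one-sample t test. Back-transform the mean and its confidence limits to give a fold difference.

Report the outcome as the relative level of total sAPPβ in the two regions. As with any tissue measurement, that level reflects both production and clearance.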